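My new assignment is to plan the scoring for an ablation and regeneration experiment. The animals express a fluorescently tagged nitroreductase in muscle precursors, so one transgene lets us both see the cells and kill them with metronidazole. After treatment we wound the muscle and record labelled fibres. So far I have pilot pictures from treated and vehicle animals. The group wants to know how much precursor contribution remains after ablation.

I first need to ask how a fibre could become fluorescent. Fusion is one route, but killing the precursors also releases their fluorophore, and wounded fibres probably take it up. Counting everything bright would therefore understate the ablation. The size of this bias is unknown, but a few false positives matter when I expect few real ones.

What I need most is each fibre's history. I will follow wounded and unwounded myotomes in both groups in 3D, with unchanged settings, imaging after treatment but before injury, a few hours later, and daily for about three days.

Fibres already labelled go into one excluded category. Those that brighten within hours, only at ablated wounds, and then fade go into another. I will report both and count only lasting label gained from about one to two days, taking the window from vehicle animals.

Clean controls cannot reassure me, because uptake needs ablation and injury together. It has not been shown directly, so I will call it probable. Survival gets its own count of intact mononucleate precursors.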